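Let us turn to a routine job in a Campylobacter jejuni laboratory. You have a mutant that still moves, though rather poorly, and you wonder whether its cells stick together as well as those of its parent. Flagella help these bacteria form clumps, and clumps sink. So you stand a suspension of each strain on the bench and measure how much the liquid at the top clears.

How much it clears depends on the liquid as well as the cells. In the customary phosphate-buffered saline, or in plain broth, a partly flagellated population can look normal. So suspend both strains at an OD600 of 1.0 in Mueller-Hinton broth with 0.002% Tween-20, and compare the percentage drop in the top layer's OD at 24 hours. Wait two days and the mutant may catch up. This recipe has had little testing across genes, so run saline and plain broth beside it, and never declare flagella normal from one medium.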